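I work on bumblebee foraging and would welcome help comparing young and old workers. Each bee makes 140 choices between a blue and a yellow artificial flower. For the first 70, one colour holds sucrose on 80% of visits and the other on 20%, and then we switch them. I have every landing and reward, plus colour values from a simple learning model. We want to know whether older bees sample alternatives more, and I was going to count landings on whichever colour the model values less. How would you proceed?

Your count could make older bees look adventurous when they are just more set in their ways. A few empty flowers can lower a colour's value while the habit of visiting it persists, possibly for dozens of visits. Each such landing then counts as sampling. Using only late visits, or separate learning rates for good and bad surprises, leaves this problem in place.

1. Label each bee's preferred colour before the switch "old" and the other "new". Extract both values, Q, before every landing.

2. Split the post-switch data. Among visits with Q(old) < Q(new), find the fraction going to old. Among those with Q(new) < Q(old), find the fraction going to new. State both visit counts. The first fraction blends habit and sampling. The second goes against habit, but has few visits behind it and may reflect quick relearning.

3. Score lower-value landings on the flat part of the learning curve before the switch. This is your cleanest simple comparison, since habit and value favour the same flower. Generally more random bees should score higher in both phases. Extra landings only on old after the switch, particularly in unrewarded runs, point to habit or slow relearning.

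4. Model all 140 visits. Start a trace at zero for each colour and update it by H ← H + η(c − H), with c = 1 for the visited colour and 0 for the other. Fit P(old) = logistic(βΔQ + κΔH), subtracting new from old. Estimate η, because remembering only the last landing misses slow habits. Smaller β means more randomness and larger κ means stronger habit. Cross-validate hierarchical models with age affecting β, κ or learning rates.

5. The procedure has not been validated, so simulate bees on your schedule that differ only in habit, then only in randomness, and repeat everything. If the cases look alike, report a "lower-value choice rate" and discuss both readings.

Next season, consider a third colour, so that some landings are neither best nor habitual.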